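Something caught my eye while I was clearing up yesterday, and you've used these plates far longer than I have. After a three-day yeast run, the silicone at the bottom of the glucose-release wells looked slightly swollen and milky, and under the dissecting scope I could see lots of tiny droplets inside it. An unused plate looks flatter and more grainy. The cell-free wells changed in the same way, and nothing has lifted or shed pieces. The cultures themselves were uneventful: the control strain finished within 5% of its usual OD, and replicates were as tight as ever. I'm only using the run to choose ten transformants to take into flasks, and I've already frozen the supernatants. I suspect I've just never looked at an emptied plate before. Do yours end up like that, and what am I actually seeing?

That's how a spent plate normally looks, and what you're seeing is the release mechanism. The graininess in the unused plate is glucose crystals embedded in the silicone. Water vapour passes through the silicone and dissolves them, turning each into a tiny pocket of concentrated syrup. These pockets draw in more water by osmosis and swell until microscopic channels open and let the glucose out. The droplets are those pockets, now full of liquid. They scatter light, giving the milkiness, and the absorbed water accounts for the swelling.

Your cell-free wells changed in the same way, so the yeast isn't responsible. With intact silicone, a normal control and tight replicates, you can go ahead and pick your ten transformants.

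Milkiness doesn't tell you that the glucose has run out, since it appears while release is still going on. When you move to flasks, bear in mind that ordinary batch glucose can shuffle a ranking made under slow feeding, so take the control strain along for comparison.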